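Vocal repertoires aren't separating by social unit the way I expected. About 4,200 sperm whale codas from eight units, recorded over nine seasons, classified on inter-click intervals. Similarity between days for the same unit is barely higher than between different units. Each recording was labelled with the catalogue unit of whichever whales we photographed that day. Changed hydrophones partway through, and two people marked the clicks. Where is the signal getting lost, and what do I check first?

My best bet is that there's little unit signal to lose. Units in the same vocal clan share most of their repertoire, so eight units from one clan could look just like this. First plot the day-by-day similarity matrix, ordered in turn by unit, marker and hydrophone, and see which gives blocks. Then consider these, in order:

- Labels may be wrong, because units mix and you can record whales you never photographed. Rerun using only days with one well-identified unit and codas close in time to the photographs.
- Daily samples may be too small or dominated by one repetitive whale. Require about 25 codas per day, and check whether similarity keeps rising with sample size.
- Classification may hide subtle differences. Compare intervals continuously within common coda types, using absolute as well as standardised intervals, since standardising removes tempo.
- Markers may differ in missing clicks or splitting codas. Have both mark the same 100 codas blind, then agree rules.
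- The catalogue may lump gradually merging units, or matrilines that are often apart, because links under the usual two-hour, two-year rule never expire. How often this happens is unclear. Check association and modularity within each unit for each well-sampled year. If subsets appear, record any merger and compare repertoires with them pooled and split.
- The hydrophone matters least for timing, but could change which faint clicks get marked. Compare the same units before and after, and verify sample rates.

The quickest decisive test is to use only single-unit days from one marker and hydrophone, permuting unit labels among whole days. If well-sampled units still overlap, report a shared repertoire and compare it with published clan repertoires.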